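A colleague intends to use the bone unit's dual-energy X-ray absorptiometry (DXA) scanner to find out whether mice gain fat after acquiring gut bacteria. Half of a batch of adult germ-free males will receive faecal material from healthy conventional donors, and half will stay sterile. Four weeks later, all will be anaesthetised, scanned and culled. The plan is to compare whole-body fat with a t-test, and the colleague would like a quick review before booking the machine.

Add blinded weighing of dissected fat depots to the cull, and make it the primary outcome. The sterile mice will have greatly enlarged caeca, and excised fat is a measure that leaves their contents out.

The concern comes from EchoMRI in young adult, chow-fed C57BL/6J males. With that instrument, germ-free fat readings decline erratically, by as much as half, once the mouse is dead and the caecum is gone. The contents probably pass for fat, though killing and opening the animal may also move the number. DXA works on a different principle, so this is grounds for checking it, without assuming that it behaves identically.

I suggest the following procedure.

1. Agree on anatomical limits for the interscapular brown, inguinal white and visceral white depots, and take the live scans as planned.
2. Have a first operator weigh each animal and then remove and weigh the full caecum, whose size would give away the treatment.
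3. Pass the coded body to a second operator, who has seen neither the allocation nor the caecum, to excise and weigh the depots.
4. Compare the groups depot by depot, in grams. Check body size too, and where it differs, first fit depot mass = intercept + group effect + slope × caecum-free body mass. Total mass is a poor covariate because the caecum makes up around a tenth of it in germ-free animals.
5. Plot DXA fat against summed depot mass, marking the groups separately. Higher or more scattered germ-free readings at a given depot mass should raise suspicion of caecal interference.

Two shortcuts should be resisted. Deducting the caecum from body weight leaves scanned fat untouched. A second scan after removing it cannot be assumed to help, because on EchoMRI that procedure raises the fat readings of conventional mice.

Depot weights sample only part of body fat and have not been proven more accurate than scans. Book the machine and a second operator, and present the weights as an adiposity index, with DXA as a secondary result.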